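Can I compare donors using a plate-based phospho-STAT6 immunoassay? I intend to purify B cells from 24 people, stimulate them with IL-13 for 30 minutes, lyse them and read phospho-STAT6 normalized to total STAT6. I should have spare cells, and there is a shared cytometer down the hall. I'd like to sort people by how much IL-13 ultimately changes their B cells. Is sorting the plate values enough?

Check them against a later response first. However accurate the plate assay is, it captures an early event. Now and then a donor's B cells have plenty of phospho-STAT6 but fail to turn on CD23 by the next day, and you would put that person near the top. There isn't much evidence on this in primary cells, so look at your own donors.

Isolate the B cells by negative selection and set up wells with and without IL-13, for which 20 ng/mL works. Lyse just an aliquot at 30 minutes. A day later, take the remainder to the cytometer, stained for viability, CD19 and CD23.

For each person, take the percentage of live B cells that are CD23-positive with IL-13 and subtract the percentage in the unstimulated well harvested alongside it. Don't subtract a day-zero value, because starting CD23 varies widely and falls fast in unstimulated culture.

Graph those differences against your plate values for all 24 people, and repeat the ones that don't fit. If the assays track each other, use the plate values. If the disagreement comes back in viable cells, sort by CD23 induction.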